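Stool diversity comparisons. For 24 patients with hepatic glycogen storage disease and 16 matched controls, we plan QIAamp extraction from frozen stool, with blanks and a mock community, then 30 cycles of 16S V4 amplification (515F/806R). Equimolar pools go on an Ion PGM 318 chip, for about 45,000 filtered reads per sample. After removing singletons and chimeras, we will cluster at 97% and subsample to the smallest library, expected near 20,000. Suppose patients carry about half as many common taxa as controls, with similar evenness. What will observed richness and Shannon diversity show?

Let's start with whether 20,000 reads can see the difference we care about. A taxon at 0.1% abundance gives us about 20 reads, and one at 0.05% gives ten, so we will almost never miss either. Even at 0.01%, we expect two reads and detect it about 86% of the time before singleton filtering. Shallow sampling would hide the contrast only if the taxa that patients lack were mostly rarer than that, and we have specified common ones. We will miss some of the rare tail, but it contributes little to Shannon diversity, and subsampling gives everyone the same depth. Our total of 1.8 million filtered reads also fits comfortably on a 318 chip.

Next we should consider taxa that we create ourselves. Thirty PCR cycles produce some chimeras, and Ion Torrent sequencing makes homopolymer errors. Filtering, singleton removal and 97% clustering remove or absorb most of these, while the mock community shows roughly how many remain. For illustration, if we have 200 real common taxa against 100, and add 40 rare or spurious clusters to each, we observe 240 against 140. The ratio moves from 0.50 to 0.58, but the gap remains obvious. To obscure it, we would need a much larger or strongly group-dependent excess, which we have no particular reason to expect from identically processed, high-biomass stool.

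Now we can size the Shannon change. The index equals evenness multiplied by the logarithm of richness. Halving richness therefore lowers it by evenness times ln 2, which is about 0.5 at a typical evenness of 0.7, and 0.69 for perfectly even communities.

We should see clearly lower values in patients on both measures. Observed richness should be roughly half that of controls, or somewhat more than half if the rare tails are similar. Shannon diversity should be lower by roughly 0.5 to 0.7 natural-log units, or 0.7 to 1 bit. The planned depth is adequate to show both.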